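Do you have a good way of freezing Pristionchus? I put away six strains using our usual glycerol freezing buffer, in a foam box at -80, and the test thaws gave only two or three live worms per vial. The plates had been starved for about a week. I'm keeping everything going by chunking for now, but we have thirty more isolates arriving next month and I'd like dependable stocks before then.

I'd switch to trehalose and DMSO, since Pristionchus often survives poorly in standard glycerol buffer. Your week of starvation probably hurt too, so use plates that have only just cleared and are full of young larvae.

1. Make M9 with 80 mM trehalose (about 3 g of dihydrate per 100 mL) and 3.5% DMSO by volume, then filter sterilize.
2. Wash the worms off two or three uncontaminated 6 cm plates per strain and pellet gently.
3. Wash once in freezing buffer, then resuspend in about 3 mL of it, undiluted.
4. Leave for 15 to 30 minutes at room temperature and divide into six cryovials.
5. Freeze in your foam box at -80.
6. After a week, thaw one vial quickly onto a seeded plate. Check for survivors after two days and for progeny within a week.

Try two strains now, splitting each harvest between this and your glycerol buffer. If both methods work, starvation was the main problem. If neither does, try a controlled cooling container (1°C per minute) and compare 3.5% with 5% DMSO.

Isolates vary, so keep chunking each until a test thaw gives dozens of survivors that breed. Freeze the new arrivals in batches as soon as they're clean, with a backup in liquid nitrogen if you have it.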